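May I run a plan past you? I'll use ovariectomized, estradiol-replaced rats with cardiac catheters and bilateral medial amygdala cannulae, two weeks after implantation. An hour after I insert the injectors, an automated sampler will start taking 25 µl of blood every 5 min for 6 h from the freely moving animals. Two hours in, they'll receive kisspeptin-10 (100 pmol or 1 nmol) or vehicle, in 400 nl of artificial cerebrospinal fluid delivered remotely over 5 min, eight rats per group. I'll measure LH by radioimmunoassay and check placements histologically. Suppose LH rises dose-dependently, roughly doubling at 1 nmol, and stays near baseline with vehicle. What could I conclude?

My first thought is that infusion itself could disturb the amygdala or stress the rat. But 400 nl over five minutes is gentle, delivery is remote, and the injectors have been in for three hours. Vehicle rats get the same treatment and stay near baseline, so this cannot plausibly explain a dose-dependent doubling. Sampling removes about 1.8 ml, roughly a tenth of blood volume, but that too is shared across groups.

I also wonder about spread, since kisspeptin potently stimulates GnRH neurons and histology shows only where the tips sat. The small, slow infusion and rapid breakdown of kisspeptin-10 favour local action, although a little leakage into cerebrospinal fluid could contribute at 1 nmol. Weak responses from misplaced cannulae would strengthen the localization.

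With placements confirmed, I would conclude that kisspeptin-10 delivered into the medial amygdala dose-dependently increases LH secretion in estradiol-replaced, ovariectomized rats, most likely through local signalling that increases downstream GnRH release. The effect belongs to the peptide. I would need pulse analysis to say whether frequency or amplitude changed, and a local antagonist experiment to claim that endogenous amygdala kisspeptin normally does this.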